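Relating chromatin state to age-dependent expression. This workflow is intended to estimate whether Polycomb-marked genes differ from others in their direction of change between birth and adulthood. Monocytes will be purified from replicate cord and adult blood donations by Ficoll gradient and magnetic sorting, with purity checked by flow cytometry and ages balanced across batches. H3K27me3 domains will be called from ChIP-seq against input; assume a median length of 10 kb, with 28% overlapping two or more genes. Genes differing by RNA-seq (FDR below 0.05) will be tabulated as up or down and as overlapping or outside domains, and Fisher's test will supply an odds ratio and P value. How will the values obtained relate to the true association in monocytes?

Fisher's test responds to gene counts, so I first ask whether neighbours sharing a domain cast duplicate votes. With no true association, that would leave the odds ratio centred near one but produce small P values too often. Here, though, domains are short, 72% overlap at most one gene, and neighbours count twice only if both change significantly. Even if 28% contributed perfectly concordant pairs, the marked group's standard error would rise only roughly 20%, and the real inflation should be smaller.

The reads also respond to any contaminating cells, notably nucleated red cells in cord blood, whose genes may be Polycomb-marked in monocytes. After sorting and purity checks, I expect a handful of conspicuous transcripts, which would matter only in a sparse table. Globin and other erythroid markers would reveal them.

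I therefore expect the odds ratio to approximate the true association among genes with detectable age differences, provided domains are defined even-handedly across both ages. The P value will be about right or slightly too small. A clear result will stand, while I would check a borderline one by resampling whole domains.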